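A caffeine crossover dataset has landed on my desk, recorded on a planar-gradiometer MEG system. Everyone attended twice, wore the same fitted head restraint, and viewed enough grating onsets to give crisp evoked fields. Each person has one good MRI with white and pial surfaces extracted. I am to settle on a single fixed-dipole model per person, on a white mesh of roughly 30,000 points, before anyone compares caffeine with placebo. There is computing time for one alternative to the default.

I won't spend that run on full-resolution or patch-averaged normals. They alter directions by 10° or so, and it takes about 15° to affect the evidence. Link vectors, at around 25° from white normals, stand a real chance.

I'll preserve white–pial pairs through decimation, give each white point w the direction (p − w)/‖p − w‖ toward its pial mate p, and redo both visits' lead fields. With so little validation behind this, I'll adopt it only if it beats the default by more than 3 in free energy on the same recordings.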